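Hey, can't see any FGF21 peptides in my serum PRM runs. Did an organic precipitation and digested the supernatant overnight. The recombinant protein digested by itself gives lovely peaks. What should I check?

My best bet is that FGF21 went into the pellet. At about 20 kDa it can readily precipitate with the bulk proteins. Abundance is the other big obstacle, because serum usually contains only a few hundred pg/mL, below the reach of most PRM assays without enrichment.

Spike serum at a comfortably detectable level, say 1 µg/mL, at three stages, and compare each with an equivalent neat digest:

1. Add intact protein before precipitation. If only this spike fails, you are losing it during extraction. Dilute the serum in plain water, since salt or buffer can push small proteins into the pellet, and start at 60% acetonitrile. If losses persist, try less solvent, which leaves more albumin, or acidified acetonitrile, checking recovery each time.
2. Add intact protein just before digestion. If this fails but the third works, digestion is the problem. Remove the solvent, redissolve in 50 mM ammonium bicarbonate and confirm that the pH is near 8.
3. Add digested recombinant just before injection. A weak signal means suppression or shifted retention, so desalt, load less and run unscheduled.

If all three work, you need more sensitivity. For endogenous FGF21, I would move to immunocapture from 0.5 to 1 mL of serum, using a biotinylated antibody on streptavidin beads and heavy peptides to confirm the peaks. An ELISA on a few sera will tell you the detection limit you need and identify a high sample for development.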